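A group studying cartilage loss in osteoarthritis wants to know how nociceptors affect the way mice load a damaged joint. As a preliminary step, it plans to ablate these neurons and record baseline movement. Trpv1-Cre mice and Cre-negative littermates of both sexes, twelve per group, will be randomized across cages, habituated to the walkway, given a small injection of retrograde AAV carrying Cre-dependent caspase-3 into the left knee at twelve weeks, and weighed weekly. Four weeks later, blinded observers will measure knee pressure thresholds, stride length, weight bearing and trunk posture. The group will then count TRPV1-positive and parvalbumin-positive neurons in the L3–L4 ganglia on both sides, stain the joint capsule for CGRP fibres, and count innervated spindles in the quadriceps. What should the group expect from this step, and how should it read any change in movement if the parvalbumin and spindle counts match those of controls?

The likely outcome is a partial loss of nociceptors supplying the left knee, with fewer capsular CGRP fibres, possibly higher pressure thresholds and little change in ordinary walking. Healthy joints provide little nociceptive drive, so normal gait would not imply failed ablation. Knee afferents are also a small fraction of the L3–L4 ganglia, which means TRPV1 counts could barely move despite a successful lesion. The capsule staining should be more informative.

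Damage to proprioceptors would be an obvious alternative cause of altered movement, but it seems unlikely here. Although Trpv1-Cre is active more broadly during development, a virus delivered at twelve weeks responds to Cre present at that time, and adult spindle afferents should largely lack it. Matching parvalbumin and spindle counts would support their survival, without proving normal function. Injection injury and capsid exposure are shared by both groups, while weekly weights and the opposite ganglia would help reveal general illness or substantial spread.

Normal counts would still leave one explanation untested. Every ablated mouse carries Cre and every control lacks it, so an existing genotype difference in sensitivity or gait could appear at sixteen weeks as an effect of ablation. Littermates and blinding do not remove that possibility. The risk is probably modest, and a distinctly left-sided change would argue against it, but stride length and trunk posture can change symmetrically from either cause.

The group should proceed, adding one session of the same behavioural measurements before injection, when the mice are already habituated. A change that emerges afterwards in Cre-positive mice, accompanies capsular fibre loss and leaves parvalbumin and spindle counts intact can reasonably be attributed to losing TRPV1-expressing afferents from the injected region. It would not by itself demonstrate reduced pain, since those fibres may also shape reflexes, and it should become the baseline against which loading of the damaged joint is judged.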